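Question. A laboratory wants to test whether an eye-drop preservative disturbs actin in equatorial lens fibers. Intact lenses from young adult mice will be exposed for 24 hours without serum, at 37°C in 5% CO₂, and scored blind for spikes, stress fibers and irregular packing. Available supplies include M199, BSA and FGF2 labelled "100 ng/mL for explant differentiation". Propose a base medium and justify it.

Model answer. This assay looks for departures from normal, yet one ingredient of the medium regulates the very features being scored. Too little of such an ingredient produces defects without any treatment, while too much can hold down the defects that a treatment would cause. A concentration intended for some other purpose gives no assurance of falling between these extremes.

Without FGF2, the controls would develop spikes, stress fibers and deformed hexagons, obscuring any damage. With plenty, protrusions would be suppressed and the tips tightly packed, so a preservative that provokes protrusions could be passed as harmless. That suppression occurs at 5–25 ng/mL, and presumably at the labelled dose as well.

The appropriate level is known from observation: about 1 ng/mL keeps intact mouse lenses near normal for 24 hours. I would give all groups M199 with 0.1% BSA, 2 mM glutamine, antimicrobials and 1 ng/mL FGF2. Because the supporting evidence is largely qualitative, I would first compare vehicle cultures with freshly fixed lenses. Spikes among the youngest hexagons would suggest too little active FGF2, and compressed tips without posterior lamellipodia would suggest too much. In either case, I would test 0, 0.5, 1 and 5 ng/mL and use the best match.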